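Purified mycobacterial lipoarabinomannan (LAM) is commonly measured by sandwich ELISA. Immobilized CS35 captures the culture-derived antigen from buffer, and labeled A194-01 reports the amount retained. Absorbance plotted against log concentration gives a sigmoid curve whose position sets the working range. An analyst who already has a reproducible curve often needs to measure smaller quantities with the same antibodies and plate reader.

The first variable to address is the chemical state of the antigen. Mild alkaline deacylation lowers the concentration needed to saturate this assay roughly eight- to tenfold. Both antibodies recognize arabinan termini, many of which bear succinate esters that probably obstruct binding. Strong binding to unsubstituted synthetic glycans therefore does not guarantee access to native sites. Alkali hydrolyzes the esters and leaves glycosidic linkages intact.

The anchor's fatty acids are lost as well. This impairs assays in which LAM must adsorb to polystyrene, but carries no net penalty when an antibody holds the glycan. Removing mannose caps with α-mannosidase is a poor substitute, since it does not improve CS35 binding to coated LAM and its value in a sandwich is unknown.

To prepare the antigen, split the stock and combine one portion with an equal volume of 0.5 N NaOH. Incubate at 37 °C, initially for the customary two hours, and compare 30, 60 and 120 minutes to find the shortest fully effective time. Neutralize with equimolar acid and desalt. The native reference receives premixed acid and base and otherwise identical handling. Equalize the two by carbohydrate assay.

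Coat wells with 10 µg/mL CS35 and block with 1% BSA. Apply doubling dilutions in PBS from about 12.5 ng/mL, with three or four additional low points for deacylated material. Broaden the range until both curves show a baseline and plateau. After 90 minutes at room temperature, detect with 250 ng/mL biotinylated A194-01 followed by streptavidin-HRP.

The gain is the fitted native EC50 divided by the deacylated EC50. Detection limits need their own calculation, from the blank mean plus three standard deviations. An absent shift calls for checking recovery and, where quantity allows, the disappearance of succinate proton resonances near 2.4–2.6 ppm.

Support is limited to this pair and culture-derived LAM in buffer, and aggregate dispersal may explain part of the effect. Other systems require their own paired titrations. The treatment is unsuitable whenever recognition requires the anchor or an ester.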